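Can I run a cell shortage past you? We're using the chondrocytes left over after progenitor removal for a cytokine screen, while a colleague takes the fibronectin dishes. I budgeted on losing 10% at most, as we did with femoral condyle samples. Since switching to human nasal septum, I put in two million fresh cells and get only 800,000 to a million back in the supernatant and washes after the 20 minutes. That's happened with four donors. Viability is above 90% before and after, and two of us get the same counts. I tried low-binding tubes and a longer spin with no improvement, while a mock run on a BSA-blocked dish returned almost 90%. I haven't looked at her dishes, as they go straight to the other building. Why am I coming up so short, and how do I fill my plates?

Your missing cells are almost certainly on your colleague's dishes. About half of freshly digested human septal cells can attach to fibronectin in 20 minutes, because binding isn't specific to progenitors, so the condyle budget doesn't carry over. Your numbers fit: the BSA mock returns nearly 90% through the same handling, leaving an extra 40 to 50% lost only on fibronectin.

Attachment varies between labs and with digestion, coating and washing, so confirm it. Ask her for photos straight after washing, or keep one dish back, trypsinise it and count. You should find roughly 800,000 to a million cells per two million loaded. Firmly attached single cells mean real adhesion, while loose clumps call for straining beforehand and an extra wash.

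To fill your plates, I'd do the following:

1. Budget on 40% recovery, allowing for the occasional donor nearer 30%. Load 2.5 times what you need, plus a margin, so about 3.5 million for each million plated, and add dishes to keep the density constant.
2. If tissue is limiting, shrink the screen. At 10,000 cells per well, 800,000 cells fill the inner 60 wells of a 96-well plate with some spare. A 384-well format stretches them further if your readout allows.
3. If the screen doesn't require depleted cells, split the digest before panning and take your share unselected. This is the simplest fix, and it avoids studying only the less adhesive half.
4. Failing that, expand for one passage, treating all donors alike, as dedifferentiation can change cytokine responses.

You could also test 5, 10 and 20 minutes of adhesion on one donor and trim the perichondrium more thoroughly, but agree that with her first because it changes her population too. Tell her the numbers either way, since a fraction containing half the digest can't be strongly enriched for progenitors. Once cultured, it may match unselected cells in growth and stem cell markers and make no more matrix, so she should compare attached, unattached and unselected cells, and clone at low density if she needs progenitors. Your leftovers may also differ from the condyle ones, so run a few unselected wells alongside them with your key cytokine.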